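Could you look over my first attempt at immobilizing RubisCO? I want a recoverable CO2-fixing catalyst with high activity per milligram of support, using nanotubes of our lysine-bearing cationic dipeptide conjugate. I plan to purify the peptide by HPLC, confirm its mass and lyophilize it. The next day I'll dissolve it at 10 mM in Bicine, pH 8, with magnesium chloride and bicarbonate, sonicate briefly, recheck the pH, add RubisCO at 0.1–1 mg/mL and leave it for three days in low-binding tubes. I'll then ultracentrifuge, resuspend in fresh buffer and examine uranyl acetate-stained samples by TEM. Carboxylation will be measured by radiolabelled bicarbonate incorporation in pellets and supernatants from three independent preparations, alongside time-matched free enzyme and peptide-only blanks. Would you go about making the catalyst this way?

Radiolabel fixed by a pellet tells you that active RubisCO sedimented, so it matters what else could bring it down or mimic its activity. Bicarbonate retained by the peptide's amines should disappear on acidification, and your peptide-only blanks cover any remainder. Time-matched free enzyme, spun alongside, will reveal spontaneous aggregation and decay over three days. Residual trifluoroacetic acid from HPLC could acidify the mixture, but you recheck the pH before adding enzyme, and the magnesium and bicarbonate suit activation.

The order of addition worries me more. Freshly dissolved, sonicated peptide is likely to be largely monomers and small clusters, since nanotubes often take hours or days to develop. RubisCO is generally negatively charged at pH 8, and it would meet a cationic, self-associating peptide at a molar excess of, roughly, thousands or more. That peptide could coat the enzyme, partly unfold it or bridge it into amorphous clumps, while the protein could capture the nuclei from which tubes grow. There is too little enzyme to consume most of the peptide, but plenty of peptide to precipitate all the enzyme.

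If no nanotubes formed at all, you could therefore still see an active pellet and a depleted supernatant. Neither control would expose this, because the clumping requires both components. TEM would reveal a complete failure of assembly, though only after you had spent the material. A mixture of bare tubes and enzyme-rich clumps would be harder to interpret, since images cannot tell you which structures carry the activity. Your activity per milligram might then describe a coprecipitate.

I would make one change, which is to assemble the nanotubes before they meet the enzyme. Age the peptide alone at 10 mM until TEM shows tubes, pellet and resuspend them to reduce free peptide, then add RubisCO for a short binding incubation and continue as planned. I am moderately confident that early addition would compromise the catalyst, as the risk depends on how quickly your particular conjugate assembles.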